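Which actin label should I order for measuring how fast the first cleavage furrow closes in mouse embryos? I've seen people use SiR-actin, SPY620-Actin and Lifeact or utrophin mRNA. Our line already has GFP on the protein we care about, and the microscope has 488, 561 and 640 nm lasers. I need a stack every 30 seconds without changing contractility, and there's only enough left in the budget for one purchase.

I'd order mCherry-tagged utrophin (UtrCH) mRNA, provided you can already microinject. It is well established in mouse embryos, disturbs the cortex little at low expression, and uses your 561 nm laser, leaving 488 nm for GFP. Buy it ready to inject unless you have transcription reagents.

Start with a few picoliters at 100 to 200 ng/µL, allow three to four hours for expression, and use the lowest dose that outlines the furrow. Begin the 30 second stacks at metaphase, with 2 to 3 µm steps and low power.

As for the alternatives:

- Red Lifeact mRNA is a good substitute if you can borrow it, though it gives more cytoplasmic background and also perturbs actin at high levels.
- SiR-actin is the better of your two dyes if you can't inject, as it suits 640 nm. It derives from jasplakinolide and can stabilize filaments, so stay at or below 100 nM and stain for several hours.
- SPY620-Actin carries the same stabilization risk and is a poorer match for your lasers.

Before spending anything, try transmitted light alongside GFP, since furrow width is often measurable without a label. Those movies also give you the control for contractility: compare closure rates in about ten labeled and ten unlabeled embryos, and lower the dose if they differ.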